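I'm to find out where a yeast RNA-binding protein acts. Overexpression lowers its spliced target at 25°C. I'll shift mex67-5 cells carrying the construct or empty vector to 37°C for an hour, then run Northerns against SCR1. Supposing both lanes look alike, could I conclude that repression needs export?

My baseline is itself heavily treated. If it moves the readout the way the treatment does, little remains to measure. Antiviral coatings can look useless beside bare steel, because prolonged wet contact with steel already depletes recoverable virus.

Here, arresting export can expose retained mRNA to the nuclear exosome, emptying both lanes. I might wrongly place the protein's action in the cytoplasm.

So I couldn't conclude that yet. I'll add mex67-5 rrp6Δ, which lacks an exosome nuclease, alongside both single mutants and wild type. I'll pilot empty vector at 15–120 minutes and harvest once old mRNA has largely cleared, while spliced signal remains ample. Labs' results are mixed, so I'll check that the deletion really raises my blocked control before interpreting matching lanes.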